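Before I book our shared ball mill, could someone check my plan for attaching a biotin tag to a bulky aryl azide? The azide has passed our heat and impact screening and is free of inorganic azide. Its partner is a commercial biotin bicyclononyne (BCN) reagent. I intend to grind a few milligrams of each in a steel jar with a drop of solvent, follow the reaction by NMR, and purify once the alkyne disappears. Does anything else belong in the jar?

Nothing else is needed. You may have seen sodium ascorbate recommended for milling bulky azides with terminal alkynes such as propiolamides on copper mesh. Those reactions depend on Cu(I), and skipping the ascorbate or stopping well short of 6–8 h can make the metal look ineffective. BCN, however, is a strained cyclic alkyne that reacts with azides without a catalyst. There is no copper to activate, so ascorbate has no job here. Mill as planned, take an early sample, and purify when the spectrum shows that the reaction has finished.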